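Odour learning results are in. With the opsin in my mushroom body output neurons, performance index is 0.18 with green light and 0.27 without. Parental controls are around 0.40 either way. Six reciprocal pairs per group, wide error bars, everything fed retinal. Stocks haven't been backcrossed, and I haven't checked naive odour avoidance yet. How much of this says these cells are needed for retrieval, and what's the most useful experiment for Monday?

It says very little so far, though the direction is encouraging. The light effect is only 0.09, which with six pairs and wide errors could be noise. Your experimental flies are also 0.13 below the parents without light, so most of the gap is there before you silence anything. Genetic background is my first suspect, followed by too much opsin or dark activity, then stray light activating a sensitive opsin in retinal-fed flies.

On Monday, I'd test naive avoidance of each odour against solvent, in the experimental flies and both parental controls, with and without green light. Use your usual concentrations and intensity, and aim for about eight groups per condition, continuing into Tuesday if needed. Output neurons can drive approach and avoidance themselves, so this decides whether more memory runs will be interpretable. A change only under light means you can't yet attribute the drop to retrieval, while poor avoidance in the dark suggests a baseline problem with the line. If avoidance is normal, go on to check shock reactivity or sugar preference, whichever you train with.

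Start backcrossing the driver and opsin lines into one background now, since five or six generations take two to three months. Also collect experimental siblings onto food with and without retinal for about three days in darkness. If only the retinal-free flies score near 0.40 without light, suspect stray light or dark activity, and improve the shielding or use a weaker opsin line. If both stay low, background or expression is likelier.

Look up your construct too. Membrane-trafficking and ER-export signals get more opsin to the surface, so combining them with 20×UAS can overshoot and impair behaviour before any light. That may not apply to your opsin and cells, but if you have this combination and shielding doesn't help, try a 5×UAS version, ideally at the same landing site. Check that it scores like the parents in darkness and still silences.

For the decisive experiment, train in darkness and illuminate only during the test. Interleave all groups and test the genotype by light interaction, counting each reciprocal pair as one replicate. Set the sample size from your current scatter: with a standard deviation of 0.10, detecting a 0.09 drop takes about 20 pairs per group, and the interaction about twice that. If the dark deficit persists, try Shibire-ts with the restrictive temperature only at test.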